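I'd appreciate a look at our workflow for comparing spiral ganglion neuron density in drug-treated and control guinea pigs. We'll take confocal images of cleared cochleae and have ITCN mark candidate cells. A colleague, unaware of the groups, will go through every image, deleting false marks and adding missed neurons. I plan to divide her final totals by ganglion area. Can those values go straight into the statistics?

Yes, they can. Your colleague decides what counts as a neuron in every image, so the totals are her counts.

The time to worry is when ITCN's raw output becomes the result. Two downloads go by that name, and on confocal images of cleared, autofluorescent guinea pig cochleae, the one offering no threshold setting finds around 1.6 times what a person would on average. For unreviewed counting, you would use the UC Santa Barbara version at 0.1 and establish version and threshold before comparing datasets.

In your workflow, the plug-in only makes suggestions. Surplus marks are removed and omissions are filled before anything is totalled. Scaling the totals down for a software overcount would push them below what she actually saw.

Have her review each image as planned, save the final marks, and divide each total by its measured area. Describe the procedure as ITCN-assisted counting with full manual review, noting the version and settings as you would for any software. Then run your treated-versus-control analysis on the unscaled densities.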